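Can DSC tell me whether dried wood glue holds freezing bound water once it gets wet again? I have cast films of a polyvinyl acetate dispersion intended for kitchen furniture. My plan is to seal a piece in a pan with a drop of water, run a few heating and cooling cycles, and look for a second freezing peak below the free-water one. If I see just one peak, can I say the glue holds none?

Best answer: That scan alone would not justify it. Dried acrylic latex films scanned promptly after wetting show no freezing bound water even at −60 °C, and their total bound water reads low. After a week's immersion they give a cooling peak near −45 °C, below the free-water peak near −20 °C. They absorb water over days, so cycling in the pan is no substitute.

This is known for surfactant-stabilized butyl acrylate/methyl methacrylate films with glass transitions near 30 °C. How far it carries over to polyvinyl acetate isn't established, so prepare your glue both ways.

Weigh a dry piece, immerse it in excess water for a week, and reweigh it at loading to get total water. Give a matched dry piece a similar amount of water just before its scan. Run both between −60 and 60 °C at 5 °C/min and compare the cooling curves. If the cold peak is missing or smaller in the freshly wetted piece, preparation matters for your glue.

Since you are asking about water entering dried glue, use the soaked piece as your default and quote its soak time.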